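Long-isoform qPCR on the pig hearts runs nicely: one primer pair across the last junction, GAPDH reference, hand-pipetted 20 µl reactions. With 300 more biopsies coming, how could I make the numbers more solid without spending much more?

I'd put the first effort into replacing GAPDH alone with two or three validated references, since it can shift with ischaemia and hypertrophy. Test candidates such as HPRT1, TBP, RPL4 and YWHAZ on a dozen representative biopsies, then use the geometric mean of the steadiest.

Next, check that the last junction is unique to the long isoform, as pig annotation is incomplete. An internal promoter, even an antisense RNA's, can drive a sense transcript sharing the final exons. This happens in mouse cardiac Trdn, but may not in your gene. Run a second pair across the first long-specific junction, with the forward primer upstream of any internal promoter, on 20 to 30 random-primed samples. Calibrate both to tissue rich in the long isoform. If they agree, carry on with your original, but switch if it reads much higher. If the question concerns splicing, add a short-form or shared-exon assay to distinguish switching from overall expression changes.

Pay for this by dropping to 10 µl reactions, after confirming 90 to 110% efficiency at that volume. Duplicates are enough if they usually agree within 0.3 cycles. Dilute the cDNA so you pipette at least 2 µl, ideally with a multichannel.

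Across 300 biopsies, batch effects matter most, so mix groups across extractions, reverse transcriptions and plates. Make a large cDNA pool now, freeze single-use aliquots and run it on every plate as a calibrator, alongside a water control. Keep the reagent lots, thresholds and sampling site consistent, and if pigs contribute several biopsies, include animal as a random effect in the analysis.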